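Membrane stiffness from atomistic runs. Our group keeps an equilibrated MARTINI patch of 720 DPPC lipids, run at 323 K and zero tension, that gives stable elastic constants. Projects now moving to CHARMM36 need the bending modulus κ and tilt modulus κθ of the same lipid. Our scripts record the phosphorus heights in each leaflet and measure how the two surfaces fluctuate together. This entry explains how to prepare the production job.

1. Build a new patch of about 1,800 lipids, and never fewer than 1,500. Leaflets stop undulating together near a wavevector qd, about 0.82 nm⁻¹ in CHARMM36 against 1.1 nm⁻¹ in MARTINI, so atomistic work needs longer waves.

2. Before submitting, list q = (2π/L)√(i² + j²) for integers i and j, with L = √(Na/2), N total lipids and a = 0.63 nm². Three fitted parameters require at least four distinct nonzero magnitudes below 0.9qd. Our stock patch supplies two, however long it runs.

3. Budget a microsecond or more when aiming for 5% precision, because the longest waves relax slowly.

4. From the leaflets' Fourier amplitudes, compute C = Re⟨h₊h₋*⟩ and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Leave qd free, since fixing it passes its error into the moduli.

5. Recount using your fitted qd and enlarge if necessary, because these sizes rest on limited evidence.

6. Compare equal-magnitude wavevectors and vary the fitted range to estimate errors, since κθ and qd can compensate for each other.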